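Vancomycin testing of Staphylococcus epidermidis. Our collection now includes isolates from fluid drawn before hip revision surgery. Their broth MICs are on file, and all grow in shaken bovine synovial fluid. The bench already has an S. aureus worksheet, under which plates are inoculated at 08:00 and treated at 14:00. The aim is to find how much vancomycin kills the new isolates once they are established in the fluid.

1. Choose the aggregate size to model. Inspect whole aspirates for clumps, then measure SYTO 9-stained aggregates by confocal microscopy. Joint fluid can contain both microscopic and visible forms. The fallback of 5–30 µm rests on thin S. aureus evidence.
2. Pilot each isolate and fluid lot in the assay vessel at 10^5 CFU/ml, 37°C and 200 rpm. Image at 2, 4, 6, 9 and 24 hours. S. aureus reaches 5–30 µm near 6 hours and becomes visible near 9, but even that varies among labs. Another species could be at quite a different stage by 14:00.
3. Dose when the target size appears, adding an equal volume of double-strength vancomycin in synovial fluid. Never choose the time by poor killing, because that predetermines the answer.
4. Test both microscopic aggregates and visible clumps, if both form, since their responses may differ.
5. Count at dosing and 24 hours later to find the concentration killing 99.9%. First bath-sonicate for 5 minutes and digest with proteinase K (100 µg/ml, 37°C, 30 minutes), because an intact aggregate yields only one colony.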